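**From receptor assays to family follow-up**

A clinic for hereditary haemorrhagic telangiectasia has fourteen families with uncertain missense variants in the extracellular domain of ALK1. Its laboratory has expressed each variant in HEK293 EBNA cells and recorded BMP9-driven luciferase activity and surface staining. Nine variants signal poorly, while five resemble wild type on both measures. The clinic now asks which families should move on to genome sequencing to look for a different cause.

Redirecting those five families assumes that their receptors work in blood vessels. Yet a protein-production line can give a defective receptor normal signalling and normal surface expression, possibly because it folds marginal proteins unusually well. Keep all five variants as candidates until the following work is done.

1. Retest them in endothelial cells and in an unrelated non-production line, such as a liver-derived one. This step matters most. Deleting endogenous receptors from HEK293 would leave any folding advantage intact.
2. Mark changes at cysteines, glycosylation sites and buried residues as folding risks.
3. Give each host wild type, empty vector, benign variants, a binding-defective variant and, if available, a mild folding mutant. A host in which that mutant looks healthy cannot support normal calls. The binding control cannot expose this weakness, because it fails even in forgiving cells.
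4. Establish a clear wild-type response, with DNA titrated below saturation, serum starvation and unstimulated wells.
5. Correct for transfection efficiency and calculate, within each host, activity = (variant − empty vector)/(wild type − empty vector). Keep constructs, readout and timing identical, and measure surface receptor in every host.
6. Draw thresholds from each host's benign and pathogenic controls. Passing in both non-production hosts means functionally normal, and failing in both means damaging, regardless of the HEK293 result. Other patterns are host-dependent or indeterminate.
7. Where hosts disagree, compare surface-to-total ratios and glycan maturation.

Families whose variants pass twice become the priority for genome sequencing. For the others, ALK1 remains a plausible cause. The nine poor signallers can be confirmed on the same plates.

The evidence for such masking is slender and may partly reflect assay differences. Its frequency is unknown, and the folding explanation is untested. Running HEK293 EBNA alongside the other hosts with the same reporter will show whether it affects this panel.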